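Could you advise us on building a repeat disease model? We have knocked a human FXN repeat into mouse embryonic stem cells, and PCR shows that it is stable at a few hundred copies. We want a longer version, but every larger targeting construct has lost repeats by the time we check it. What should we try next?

Shortened constructs arise because bacteria maintain long repeats poorly, so lengthen the chromosomal copy instead. Electroporate wild-type Cas9 protein with one guide cutting unique sequence about 15 bp from the tract. A nickase would spare the flanks, but its success at C9orf72 has not carried over to FXN. After a double-strand break, most clones keep their length and a few percent gain a hundred or more repeats. Screen 200–300 colonies by PCR and confirm with long reads. Results vary between labs, so check the yield in a pilot first.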